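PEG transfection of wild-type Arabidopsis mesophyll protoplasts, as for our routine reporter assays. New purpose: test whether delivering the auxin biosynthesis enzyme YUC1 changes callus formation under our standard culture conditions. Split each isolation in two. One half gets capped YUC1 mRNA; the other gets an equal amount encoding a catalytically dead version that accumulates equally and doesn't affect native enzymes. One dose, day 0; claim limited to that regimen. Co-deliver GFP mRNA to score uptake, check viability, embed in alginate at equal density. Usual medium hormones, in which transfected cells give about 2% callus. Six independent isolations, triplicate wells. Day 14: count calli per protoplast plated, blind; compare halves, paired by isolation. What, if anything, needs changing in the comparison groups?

If delivering YUC1 changes callus formation, the active half should differ consistently from its partner across isolations. So what else could separate them? PEG stress, RNA load and the burden of making extra protein are shared, since both halves get equal mRNA and the proteins accumulate equally. A dead enzyme could interfere with native YUCs and lower the baseline, but you've ruled that out. Splitting each isolation takes care of batch quality, GFP and viability would expose unequal delivery or damage, and equal density with blind counting covers plating and scoring.

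Could a real effect be hidden, then? The mRNA will probably be gone long before day 14, but an early pulse could affect which cells start dividing, and you're only claiming a result for one dose. The medium's hormones might swamp the extra auxin, or YUC1 might be short of substrate. Those would matter if a null were taken to mean that auxin synthesis is irrelevant. Here, though, they would simply be reasons why this treatment does little under your standard conditions, which is the question you're asking.

I also wonder about auxin leaking to untransfected neighbours. That would blur a comparison between cells within a well, but you're comparing separate wells and counting per protoplast plated, so it is part of the treatment effect. And the 2% baseline comes from transfected cells, so we know they can form callus after PEG. That's about twenty calli per thousand plated, with room to move either way, and pairing by isolation correctly gives you six replicates.

Would an untransfected or GFP-only group add anything? It would tell you about the cost of transfection or of extra protein, but both are already matched, and the dead enzyme isolates YUC1's catalytic activity more closely than either would. I wouldn't change the comparison groups. Run it as planned.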